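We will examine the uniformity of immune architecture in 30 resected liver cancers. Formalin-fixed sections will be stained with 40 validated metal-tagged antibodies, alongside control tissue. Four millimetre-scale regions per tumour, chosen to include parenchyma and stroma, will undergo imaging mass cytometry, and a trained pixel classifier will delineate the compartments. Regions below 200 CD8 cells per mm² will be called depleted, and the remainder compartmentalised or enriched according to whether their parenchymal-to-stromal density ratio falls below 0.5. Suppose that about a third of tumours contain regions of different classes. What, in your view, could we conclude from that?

Let's ask whether uniform tumours could yield different labels just because we impose cutoffs. A square millimetre containing 200 CD8 cells has counting noise of roughly 14 cells, so regions at 190 and 210 are effectively alike. The ratio is noisier, roughly 15 to 30 per cent with modest counts in each compartment, and boundary errors add a little. That could explain some discordant tumours. To explain all ten, many would need to sit close to a cutoff, whereas CD8 densities commonly span severalfold or more. We can see which cases are borderline from the underlying values.

Could tissue composition do it? A stroma-rich region may cross the density threshold simply because T cells gather in stroma. Choosing regions with both compartments limits this, and our compartment-specific densities will reveal it.

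We can reasonably conclude that CD8 architecture varies between regions in a substantial minority of these cancers, about ten of thirty, so a single region can misrepresent a tumour. The other two thirds were consistent across the four regions sampled, which doesn't establish uniformity throughout. The fraction is approximate and specific to this sampling and classification, and it doesn't tell us what causes the variation.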